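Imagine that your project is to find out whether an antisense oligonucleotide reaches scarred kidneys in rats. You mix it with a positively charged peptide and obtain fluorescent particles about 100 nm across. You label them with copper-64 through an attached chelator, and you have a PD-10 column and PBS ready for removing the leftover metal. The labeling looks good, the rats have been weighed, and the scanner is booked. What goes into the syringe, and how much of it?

What goes in is a filtrate, and you calculate the amount from that filtrate. You might prefer to spare these soft particles a trip through a membrane. But the cleanup itself can make them aggregate, perhaps through contact with the resin, perhaps because salt weakens their repulsion. Micron-scale clumps can catch in lung capillaries, and your scan would call that uptake.

So here is the sequence. Wash the column with about 25 mL of PBS, load the reaction, and elute in fractions of about 0.2 mL. Read fluorescence and radioactivity in each, and combine about 1 mL where they peak together. Now pass that through a sterile 0.22 µm PVDF syringe filter. Plan on giving up around a fifth of the material.

Next, measure activity per milliliter, and get the concentration from a calibration curve made with the same particles. Do not borrow the stock value, which could be twenty times too high. Multiply the dose per kilogram by the rat's mass and divide by the filtrate concentration. Ask whether that volume is allowed and whether it holds enough activity. Check radiochemical purity by thin-layer chromatography, remembering that it tells you nothing about size.

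Before any of this, practice with nonradioactive copper. Size the particles after labeling, after the column and after the filter. You want to finish with one population and a polydispersity index below about 0.3. On an agarose gel, the filtrate should release free oligonucleotide only with heparin. If labeling swells the main population toward 200 nm, filtration is unsuitable, so use the least chelator that labels well.

That practice run matters because the support comes from one siRNA platform, and your peptide may behave differently. The benefit to organ measurements is also an inference from improved size.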